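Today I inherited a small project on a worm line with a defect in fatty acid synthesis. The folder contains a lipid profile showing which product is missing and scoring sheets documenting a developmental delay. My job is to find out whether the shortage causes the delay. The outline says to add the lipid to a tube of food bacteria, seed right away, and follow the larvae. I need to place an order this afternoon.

What would I believe if the worms stayed delayed? With the free acid, I could believe very little. It can fail in this sort of feeding even when the missing lipid really is responsible. The salt dissolves more easily, but once buffered it is the same molecule, so I would distrust that answer as well. I am ordering the methyl ester, which has a better chance of working, perhaps because it passes through membranes more easily.

My starting dose will be 50 µM, counted against the agar. From a 100 mM ethanol stock, kept frozen under argon, that means 0.5 µL for every millilitre in the plate. It goes into the bacteria just before I seed, and the controls receive matching ethanol.

Support for this choice comes from only a few settings, so I will try several doses and buy a little free acid to test beside it. Should the ester also fail, I will check washed animals for the lipid before drawing conclusions. Should it help, even partly, I must remember that a metabolite could be doing the work.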